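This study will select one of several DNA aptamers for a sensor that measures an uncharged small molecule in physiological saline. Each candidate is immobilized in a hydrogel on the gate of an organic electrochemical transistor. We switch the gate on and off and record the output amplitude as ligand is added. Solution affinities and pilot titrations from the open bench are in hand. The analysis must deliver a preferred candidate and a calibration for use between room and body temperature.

These amplitudes appear to arise when binding compacts or extends the DNA layer and changes its capacitance, so even neutral ligands can register in dilute gels. Temperature probably alters how much the aptamer refolds, and in which direction. The signal can therefore vanish or reverse while binding persists, making a ranking at one temperature unreliable.

We will titrate at least three gels per candidate, alongside matched nonspecific DNA gels, at controlled gel temperatures of 18, 21, 25, 30, 35 and 37 °C. The outcome will be the signed response R = ΔV − ΔV₀, the amplitude minus the stabilized blank at that temperature. We will neither take absolute values nor pool temperatures.

Where R clearly exceeds the controls, we will fit R = Rmax·c/(KD + c) against free ligand concentration c, reporting polarity and apparent KD for each temperature. Nulls will prompt calorimetry, and nulls or reversals will prompt tests at neighboring temperatures. The selected candidate must respond strongly with one sign throughout. Because the supporting evidence is narrow, we will assume no sign in advance.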